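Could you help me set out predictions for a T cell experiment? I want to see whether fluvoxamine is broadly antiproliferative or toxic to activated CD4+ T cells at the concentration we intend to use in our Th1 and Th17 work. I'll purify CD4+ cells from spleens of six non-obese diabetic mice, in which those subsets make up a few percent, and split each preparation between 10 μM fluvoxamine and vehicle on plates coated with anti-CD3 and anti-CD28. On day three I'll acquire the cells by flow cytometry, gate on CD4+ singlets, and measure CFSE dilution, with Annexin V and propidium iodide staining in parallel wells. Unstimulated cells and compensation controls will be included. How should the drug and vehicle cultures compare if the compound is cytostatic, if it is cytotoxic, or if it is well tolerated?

CFSE and the death stains complement each other well here, because one records division and the other tells you whether reduced expansion comes with cell loss. Splitting each spleen also gives every drug culture its own reference.

One possible concern is that an effect confined to Th1 or Th17 cells would disappear in the total CD4+ population. It could, since losing a subset of a few percent would barely move the overall figures. However, you are asking about broad toxicity or growth inhibition, which by definition would affect a large share of the activated cells. Bulk CD4+ cells are the right population for that, and the limitation matters only if you later claim that each subset is spared.

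Dead cells could also be undercounted if they fragment or fall outside a tight scatter gate. Substantial killing should still be evident on day three, provided your gate includes shrunken cells and you collect the whole well.

With vehicle, expect most responding cells to have divided, roughly two to four times, with some background death, while unstimulated cells remain in one bright CFSE peak and may survive poorly. If fluvoxamine is cytostatic, more cells will remain undivided or in early generations, with a lower division index and little change in Annexin V or propidium iodide staining. If it is cytotoxic, you will see more Annexin V single-positive and double-positive cells and fewer viable cells, often with reduced CFSE dilution, although survivors may divide normally. If it is well tolerated, both the division profiles and the death fractions will resemble the paired vehicle cultures. That last result would support using 10 μM without broad antiproliferative or toxic effects over three days of activation.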